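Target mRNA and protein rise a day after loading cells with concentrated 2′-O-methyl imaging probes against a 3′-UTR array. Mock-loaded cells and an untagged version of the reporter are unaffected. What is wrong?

Most likely the dose is too high and the probes are raising expression, probably by stabilizing the transcript. 2′-O-methyl oligos bind tightly, resist nucleases and don't recruit RNase H, so a heavily coated 3′ UTR may be shielded from decay factors or miRNAs. More mRNA then gives more protein. Your controls fit this, since they argue against both the loading procedure and a general response to the oligo, assuming the untagged cells received the same dose.

A long array can itself destabilize a reporter, for instance by making it a target for nonsense-mediated decay, so the probes may be undoing that. Compare tagged and untagged baseline levels for a hint. Increased transcription is much less likely, and a detection artifact wouldn't explain the protein.

I'd first titrate down, since detection can plateau below the dose that raises expression. For electroporated beacons on a long array, 0.4 to 0.8 µM is a good starting range, but the threshold depends on the cell line and may differ with your array and delivery method. Try the current concentration and threefold, tenfold and thirtyfold dilutions, with a scrambled probe of the same chemistry at the top dose. Measure mRNA and protein against mock at about 2, 5 and 24 hours. Use smFISH or RT-qPCR against the coding region, because probe carried over into the RNA prep can block reverse transcription across the array.

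Separately, score the fraction of smFISH spots that carry probe at 5 hours. Good agreement can't rule out perturbation, because both methods count the same altered pool. Then work at the lowest dose where that fraction plateaus and expression matches mock, counting 30 minutes to 5 hours after loading. A lower dose often improves contrast too, as there is less free probe.

The mechanism is not established, so to test it, shut off transcription and follow the mRNA for about eight hours with and without probe. Use the promoter if it is inducible, or otherwise actinomycin D at around 5 µg/mL. Slower decay with probe settles it. If decay is unchanged, check nascent RNA by transcription-site intensity or intronic qPCR.

If no dose separates good signal from perturbation, use a shorter array with brighter dyes, move it away from known regulatory elements, or try a degradable MS2 array such as MBSV6, validated the same way. For abundance or half-life measurements, smFISH on unloaded cells is the safest fallback. Your existing day-old data may still be useful for localization if it matches FISH in unloaded cells, but I wouldn't use it for copy number or turnover.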